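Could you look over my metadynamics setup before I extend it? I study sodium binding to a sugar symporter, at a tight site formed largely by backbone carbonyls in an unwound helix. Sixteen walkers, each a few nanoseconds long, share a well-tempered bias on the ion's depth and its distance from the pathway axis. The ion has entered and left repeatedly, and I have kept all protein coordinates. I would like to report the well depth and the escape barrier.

Repeated ion crossings do not show that the site has equilibrated. A side chain facing away from sodium may still steer its own coordinating carbonyl. If it turns only occasionally, your walkers pour hills from different landscapes into one bias, and a real well can wash out. The precedent is F357 in the chloride exchanger CLC-ec1. That evidence is narrow, so test for the effect in your symporter.

Begin by graphing, walker by walker, the side-chain dihedrals of every residue at the site, backbone-only ligands included. Pick out any that switch seldom or track sodium's arrival. If all switch many times per walker, both bound and unbound, simply extend your run.

Otherwise, the essential change is to run separate metadynamics for each rotamer, with fresh hills. Give all walkers in a run the same dihedral restraint, no stiffer than needed to block switching, and reconstruct each surface independently. If you prefer umbrellas, use 0.5 Å steps at 20 kcal/mol/Å² and one WHAM calculation per rotamer.

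Next, fix the occupancy and sample the dihedral. Cover the empty and bound site, plus double occupancy if a second site exists. Place windows every 10° at 20 kcal/mol/rad², tightening them if barrier tops stay unvisited. Launch from each rotamer, and regard differing curves as unconverged.

Quote a depth and barrier for each rotamer, remembering that the surfaces share no zero. For an equilibrium surface, either add the dihedral as a third collective variable or calculate W(z) = −kT ln Σₛ pₛ exp{−[Wₛ(z) − Wₛ(z₀)]/kT}. In this expression, z₀ is a reference ion position, pₛ is the fraction of rotamer s there, and Wₛ is its surface after reweighting away the restraint's bias within the basin.

Finally, check reciprocity. If a rotamer deepens the sodium well, bound sodium must shift the torsional profile toward that rotamer.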